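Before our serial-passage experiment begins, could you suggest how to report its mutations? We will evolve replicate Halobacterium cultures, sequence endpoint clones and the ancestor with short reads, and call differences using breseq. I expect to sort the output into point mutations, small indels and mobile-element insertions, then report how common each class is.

Sorting by the printed labels risks counting whole insertion sequences as small indels. In Halobacterium, breseq can display an insertion of a kilobase or more as just its duplicated target, such as "(8 bp)1→2". True slippage duplications look the same in the table.

Subtract ancestral calls, then put every 1→2 duplication of about 8–11 bp under probable insertions. Amplify each locus with flanking primers, compare the product's size with the reference prediction, and Sanger-sequence it to identify any element. Calculate your class frequencies from those resolved structures.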